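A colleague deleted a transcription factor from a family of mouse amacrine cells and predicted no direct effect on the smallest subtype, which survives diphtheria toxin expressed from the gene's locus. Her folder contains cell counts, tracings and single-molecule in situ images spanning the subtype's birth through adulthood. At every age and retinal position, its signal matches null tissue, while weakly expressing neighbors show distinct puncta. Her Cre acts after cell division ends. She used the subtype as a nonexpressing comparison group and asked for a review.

Her prediction is sound, and the analysis can proceed as written.

Survival becomes misleading when a cell transcribes a gene too weakly to be killed by the toxin but strongly enough to use the gene's product. If the factor is graded across subtypes, deletion can then push even the lowest subtype beyond its usual size and weaken the behavior it supports.

Here, expression was measured directly. The subtype's signal is indistinguishable from null tissue throughout the period in which deletion could matter, and the puncta in weakly expressing neighbors show that the assay can detect small amounts. Sampling across the retina also covers regional differences. There is no sign of any factor for the deletion to remove from these cells.

She should keep them as her nonexpressing group and make the usual comparison of counts, soma sizes and arbor areas between genotypes, matching retinal position and treating the animal as the unit of replication. Her wording, "no direct effect," is appropriate, and no further expression experiment is needed.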